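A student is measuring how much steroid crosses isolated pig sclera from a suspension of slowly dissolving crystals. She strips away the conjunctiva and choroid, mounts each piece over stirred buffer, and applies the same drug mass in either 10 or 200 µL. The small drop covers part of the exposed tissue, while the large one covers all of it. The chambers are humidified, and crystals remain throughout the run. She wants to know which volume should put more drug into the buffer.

**1. When can spreading a suspension more widely reduce delivery?**

This can happen under the conjunctiva of a living eye, where a large, dilute injection of slowly dissolving particles may deliver several times less drug to the retina than the same dose kept compact. Greater loss to conjunctival blood vessels and lymphatics is the suspected cause, possibly along with reflux from the injection site. Neither mechanism is established.

**2. Could those losses occur here?**

They could not. Her tissue has no conjunctiva, circulation or pressurized bleb. Ordinary diffusion reasoning applies, so the 200 µL application should deliver more. Provided dissolution keeps both liquids near saturation, their dissolved concentrations are similar and the larger contact area decides the outcome.

**3. How should she proceed?**

She should use 200 µL, keep the receiving buffer well below saturation, and sample it at intervals. After correcting for drug withdrawn in samples, she plots cumulative mass against time. The steady slope, divided by the product of wetted area and dissolved donor concentration, gives the apparent permeability.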